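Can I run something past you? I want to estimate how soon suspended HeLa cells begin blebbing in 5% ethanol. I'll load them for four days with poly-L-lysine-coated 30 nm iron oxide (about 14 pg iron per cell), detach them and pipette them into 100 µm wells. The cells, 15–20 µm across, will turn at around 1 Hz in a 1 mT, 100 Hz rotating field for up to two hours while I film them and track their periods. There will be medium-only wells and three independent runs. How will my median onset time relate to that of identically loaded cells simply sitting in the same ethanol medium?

The field exerts a torque on the internalised particles, and the cell turns against viscous drag. So could the spinning itself hurt? At 1 Hz in watery medium, the surface shear stress is roughly 0.02 Pa, about fifty times less than arterial endothelium routinely experiences. As for heating, magnetic hyperthermia uses fields at least ten times stronger and frequencies about a thousand times higher, so your 14 pg of iron will produce negligible warmth. Neither should add anything appreciable to 5% ethanol, which is about 0.85 M.

I'd expect your median onset to match that of the stationary cells within run-to-run scatter, provided you score the first blebs in the same way.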